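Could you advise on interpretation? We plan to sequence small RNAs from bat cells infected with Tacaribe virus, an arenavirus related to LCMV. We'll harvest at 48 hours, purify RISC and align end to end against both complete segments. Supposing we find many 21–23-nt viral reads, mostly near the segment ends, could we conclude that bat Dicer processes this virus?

Your argument would move from how long the molecules are to what made them. Whenever different products coincide on the one scale being measured, the anticipated product collects the whole signal. Plant biologists meet this when a fungal metabolite migrates alongside the hormone auxin and passes for it until its staining colour is checked.

In LCMV, the impostors are abundant 5′-end RNAs with one non-templated G. They appear largely Dicer-independent, remain after RISC purification, and reach into the siRNA range from a 20-nt peak. I can only suspect the same of Tacaribe, but it would make you overstate Dicer's contribution, and your aligner could conceal the evidence by dropping overhanging reads or treating the G as a mismatch.

Align 18–32-nt reads locally, allowing three soft-clipped bases and counting them in the length. Before filtering anything, rank the commonest reads by position, strand, length and extra bases. If a terminal family with an added G appears, tally it separately. Don't exclude the ends wholesale, because in LCMV likely siRNAs crowd there too. Real Dicer products among the rest should peak near 22 nt on both strands and decline in Dicer-deficient cells.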